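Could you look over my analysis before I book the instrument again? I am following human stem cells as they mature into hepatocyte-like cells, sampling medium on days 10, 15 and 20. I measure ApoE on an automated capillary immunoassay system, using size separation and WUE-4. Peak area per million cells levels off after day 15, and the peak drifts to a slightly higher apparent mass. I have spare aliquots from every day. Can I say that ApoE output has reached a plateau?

Hold that conclusion until you have rerun the series after neuraminidase treatment. WUE-4 responds less to ApoE carrying sialic acid, and denaturing it in a capillary leaves those sugars attached. If sialylation increases as your cells mature, rising output could look flat. Your drifting peak fits that possibility, and widening the integration window cannot restore missing antibody signal.

Thaw two equal portions from each day. Give one broad-specificity neuraminidase and the other only buffer, and keep both at 37°C for an hour. Add the SDS master mix afterwards, since it can inactivate the enzyme. Put partners in the same run, include a capillary with enzyme alone, and use dilutions to confirm linearity. Look for a shift to lower mass and an area that stops growing with extra enzyme.

Then redraw your time course from the digested areas per million cells. Also plot digested area divided by mock area for each day. The effect is known from blots of cultured liver cells, so this second plot is your test of whether it distorted your own series.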